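A paraffin section can still glow green after formalin, alcohol, xylene and hot wax. Users often assume that this processing ruins fluorescent proteins and book two days of antibody staining. Strongly expressed reporters may nevertheless be visible directly, probably because cells contain so much that they can afford to lose most of it.

Our mass spectrometry users meet something similar. Ubiquitin's linkage to cysteine has a reputation for falling apart, but given ample conjugate and no reducing agent, enough lasts through boiling and digestion to identify the site. In both cases, expecting total loss makes people pass over a workable measurement.

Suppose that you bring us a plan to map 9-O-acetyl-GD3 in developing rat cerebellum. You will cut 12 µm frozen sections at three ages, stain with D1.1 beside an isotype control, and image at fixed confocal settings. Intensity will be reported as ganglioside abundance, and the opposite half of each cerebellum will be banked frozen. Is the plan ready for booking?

The measurement passed over here is a Western blot, which sounds hopeless for a delicate lipid antigen. But D1.1 recognises sugars, and any similar sugars on proteins need only partly survive, as with the reporter and the ubiquitin linkage. Unlike those welcome survivors, they would reveal a competing source of signal. Your map could overstate the ganglioside, and an isotype control would not warn you.

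Protein-bound 9-O-acetyl sialic acid can survive electrophoresis and transfer. In pre-B leukaemia extracts, D1.1 detects numerous proteins, including bands near 75 and 100 kDa, the latter attributed to sialylated nucleolin. For cerebellum, that is grounds for checking before assigning the stain to lipid. Lyse some banked tissue from each age in 1% Triton X-100 at pH 7.4 and blot with D1.1. Use the remainder for thin-layer immuno-overlay of lipids, omitting alkaline treatment, and label your images "D1.1 immunoreactivity".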